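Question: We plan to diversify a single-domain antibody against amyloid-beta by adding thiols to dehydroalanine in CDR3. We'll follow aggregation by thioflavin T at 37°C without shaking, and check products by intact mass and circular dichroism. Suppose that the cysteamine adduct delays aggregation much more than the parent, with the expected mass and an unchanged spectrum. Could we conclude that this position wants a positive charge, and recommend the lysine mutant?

Best answer: You would be attributing the effect of a whole procedure to the one change you intended. Whenever a procedure alters several things together, reproducing just one of them may reproduce none of the benefit.

Besides installing an amine, your procedure scrambles the residue's configuration into a D/L mixture. It might also subtly reshape CDR3. Nobody has established whether either explains such gains, but your mass and spectrum rule out neither. A ribosome supplies only the L residue, so your recommendation could promise activity that the mutant lacks. It might even fall below the parent.

You could conclude only that the chemically made preparation inhibits better. Encoded lysine can miss the cysteamine gain even after going through the same chemistry. How often is unknown, since the evidence concerns a single site.

To claim more, titrate the parent, adduct, lysine mutant and treated lysine mutant together. Put the adduct at neighboring positions to test for a generic charge effect, and confirm that treating the parent leaves its mass unchanged. Fit unseeded curves for the combined nucleation and elongation constants, then isolate elongation with about 30% preformed seeds. Recommend lysine only if both its dose response and its mechanism match the adduct's.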